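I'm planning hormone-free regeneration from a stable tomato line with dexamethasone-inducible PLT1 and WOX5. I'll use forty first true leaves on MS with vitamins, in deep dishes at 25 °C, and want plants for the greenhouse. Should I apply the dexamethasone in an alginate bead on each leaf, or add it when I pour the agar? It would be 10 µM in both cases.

Best answer: Your options differ greatly in total exposure, and the larger exposure is only better if you're still below the optimum. Beyond it, a quick start can end in a poor yield. When DNA made by rolling circle amplification is lit up with dye, dense labelling leads early but sparse labelling wins a long run, probably because close labels interfere with each other.

Dosed agar is your early winner. Within a month it covers the leaves with globular structures, which would persuade you that you'd chosen well, but they arrest there. Whether competition or too much transgene expression is responsible isn't settled.

Use the beads. They give fewer embryos, but those can become whole plants, although I can't quote a success rate. Pipette 10 µl drops of sterile 1.6% alginate into 1% calcium chloride, give them over an hour in liquid medium, and then load them in medium with 10 µM dexamethasone. Try one per leaf, on the upper side, with no inducer in the agar. Look for embryos around week four, and transfer them to plain medium when they have cotyledons.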